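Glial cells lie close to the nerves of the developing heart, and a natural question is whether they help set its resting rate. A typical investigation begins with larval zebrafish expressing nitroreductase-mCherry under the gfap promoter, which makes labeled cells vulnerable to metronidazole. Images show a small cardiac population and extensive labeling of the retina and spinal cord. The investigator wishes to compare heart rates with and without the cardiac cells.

The route of delivery can provide selectivity that a promoter lacks. Immersion exposes every labeled population, but injection into the caudal vein can deplete cardiac cells without measurably dimming the retina.

Two objections are misleading. Multiplying injected concentration by injected volume and dividing by body volume predicts an ineffective dose, yet this average ignores the bolus passing through the heart first. Likewise, a drug that can enter nervous tissue need not arrive in lethal amounts. First-pass exposure remains a proposed explanation.

Inject drug or matched vehicle between days 3 and 5, piloting dose and frequency to find the least that works. At day 6, subtract background from cardiac and retinal mCherry, and express each organ's loss as 1 − treated mean / vehicle mean. A decline in both calls for less drug. Verify any heart rate effect by separately controlled laser ablation.

Experience is limited to one driver in young larvae, and partial retinal loss remains possible. Check that the retinal confidence interval excludes unacceptable depletion, and examine the brain, spinal cord and gut wherever their survival matters.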